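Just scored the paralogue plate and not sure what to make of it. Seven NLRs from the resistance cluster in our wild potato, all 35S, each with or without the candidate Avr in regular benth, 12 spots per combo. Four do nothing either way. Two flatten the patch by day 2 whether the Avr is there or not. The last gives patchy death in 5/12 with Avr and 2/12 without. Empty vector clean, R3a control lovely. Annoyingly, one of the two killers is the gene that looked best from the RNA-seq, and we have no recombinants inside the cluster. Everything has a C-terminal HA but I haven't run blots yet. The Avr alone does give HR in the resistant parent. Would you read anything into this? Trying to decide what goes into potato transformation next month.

I wouldn't pick a winner yet. Both killers remain candidates, since autoactivity could mask recognition. 35S expression often causes it, and a foreign NLR can also trigger benth's own NRC helpers. The 5/12 versus 2/12 could easily be chance.

Retest the killers with and without Avr at OD600 0.2, 0.05 and 0.01, scoring from day 1, and repeat the patchy one. If they still kill alone, try nrc2/3/4 plants. If those stay green, test Avr there with a functional wild potato NRC that stays quiet with your NLR. Blot all seven, sampling at about 24 hours for the killers and 48 for the rest. Try untagged versions too, because C-terminal HA can disable or activate NLRs.

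Start cloning untagged, native-promoter versions now, and transform whichever shows Avr dependence. If it's still unclear next month, take both killers and the patchy one, plus any negative that never expressed, and let Avr infiltration and pathogen challenge in potato decide.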